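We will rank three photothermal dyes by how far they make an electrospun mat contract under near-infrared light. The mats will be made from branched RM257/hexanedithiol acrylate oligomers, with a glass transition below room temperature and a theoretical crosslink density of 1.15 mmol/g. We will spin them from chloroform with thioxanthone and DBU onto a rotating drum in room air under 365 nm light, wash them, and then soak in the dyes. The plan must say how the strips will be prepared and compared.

These oligomers are soft at room temperature, and nothing in the procedure warms the drum. In this chemistry, unheated collection gives less distinct fibers and weaker mesogen alignment than collection under an infrared lamp. Contraction depends on alignment, so a poor starting mat could leave little movement with which to separate the dyes.

Collection conditions will therefore be settled before any dye is added. We will bring the drum surface to about 50 °C with an infrared lamp and spin one mat, then spin the same solution unheated with all other settings fixed. After a dichloromethane wash, we will assess fiber shape by electron microscopy and alignment by polarized microscopy, since a mat can pass one and fail the other. Heating will be kept unless it does worse, in which case we will reduce the temperature.

Undyed strips will next be cycled without load between 30 and 125 °C, where a well-optimized mat should change length by about a third. All three dyes will then be ranked on strips cut from the same mat, under equal illumination.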